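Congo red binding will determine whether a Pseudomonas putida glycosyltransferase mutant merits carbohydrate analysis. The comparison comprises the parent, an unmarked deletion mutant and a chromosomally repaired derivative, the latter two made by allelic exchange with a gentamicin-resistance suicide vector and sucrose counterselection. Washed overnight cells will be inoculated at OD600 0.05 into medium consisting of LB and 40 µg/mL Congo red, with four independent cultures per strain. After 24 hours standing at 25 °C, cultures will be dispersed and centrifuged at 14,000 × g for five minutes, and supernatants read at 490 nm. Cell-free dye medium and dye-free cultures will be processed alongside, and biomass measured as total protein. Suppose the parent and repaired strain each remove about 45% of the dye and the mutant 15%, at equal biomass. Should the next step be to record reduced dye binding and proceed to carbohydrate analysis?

Dye depletion is an indirect measure of binding, so the reading depends on what else could lower absorbance in the supernatant. Congo red can aggregate in salty medium or stick to tubes, but the cell-free medium undergoes the same incubation and spin. Bacterial pigments and residual turbidity are covered by the dye-free cultures. The dye also changes colour below about pH 5, whereas P. putida growing on the amino acids in LB tends to make the medium alkaline.

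Congo red can stress cells by associating with their surface polymers, and an envelope mutant might be unusually sensitive. Poorer growth cannot explain this result, however, because total protein is equal. Could the cells be destroying the dye? Standing cultures become short of oxygen, which can favour reduction of azo bonds. To account for the gap, that activity would have to differ greatly between equally grown cultures and depend on a glycosyltransferase. An indirect effect of that kind is conceivable, but altered binding to a surface glycan is a much more direct explanation, and bound dye will be evident as red pellets.

The strain construction leaves little room for an artefact. The deletion is unmarked and the assay medium contains neither gentamicin nor sucrose, so selection is not acting on the comparison. An unrelated mutation acquired during allelic exchange should have persisted after repair, yet the repaired strain returns to the parental 45%. That ties the phenotype to the deletion, although it does not exclude an effect on a neighbouring gene.

Congo red binds amyloid proteins as well as several polysaccharides, so the result cannot identify the material that changed. That would matter for a claim about a particular polymer, but the decision here is only whether chemical analysis is worthwhile. A threefold difference at equal biomass, with four independent cultures per strain and reversal on repair, supports that decision with good confidence. The authors should record reduced dye binding and proceed to carbohydrate analysis.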